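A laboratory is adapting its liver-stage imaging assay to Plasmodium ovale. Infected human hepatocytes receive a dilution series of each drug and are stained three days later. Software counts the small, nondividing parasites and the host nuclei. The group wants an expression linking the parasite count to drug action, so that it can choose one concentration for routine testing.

Start with N parasites. A dose damages a fraction d, of which a fraction c is cleared before staining. Ignoring cell detachment,

count = N(1 − dc).

Raising the dose increases d. If clearance needs healthy hepatocytes, toxicity lowers c, so the count falls and then returns toward N. An unchanged count can thus mean either no damage or no clearance, and one concentration cannot distinguish them.

Retest every well losing roughly 20% or more of its nuclei at tenfold and hundredfold dilutions, whatever its parasite count. This model is unproven and comes from P. vivax, so check whether your own curves rebound as nuclei decline.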